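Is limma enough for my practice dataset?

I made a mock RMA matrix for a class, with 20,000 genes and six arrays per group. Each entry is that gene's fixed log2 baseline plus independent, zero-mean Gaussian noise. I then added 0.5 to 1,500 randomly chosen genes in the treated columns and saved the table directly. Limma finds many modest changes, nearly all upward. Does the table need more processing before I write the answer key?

**Best answer:** No, your analysis is appropriate as it stands.

With measured arrays, a long, lopsided list of modest changes would deserve a closer look. Hybridization, scanning and preprocessing can leave errors that depend on signal strength, even after RMA. If those errors differ between groups, unchanged genes can pass the test. You would look for bends in a plot of log difference against mean intensity and, if necessary, remove them using curves fitted to rank-stable genes.

However, you generated the final values directly from baselines, independent noise and planted effects. Nothing in that recipe gives an array its own intensity-dependent distortion, and you ran no normalization afterward that could introduce one. The upward excess is the signal you put there. Fitting correction curves would only add estimation error.

Build the two-group design, run lmFit and eBayes, and apply the Benjamini–Hochberg adjustment at your chosen FDR. For the answer key, compare the calls with the planted genes. Some misses and a few false positives are ordinary consequences of noise.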